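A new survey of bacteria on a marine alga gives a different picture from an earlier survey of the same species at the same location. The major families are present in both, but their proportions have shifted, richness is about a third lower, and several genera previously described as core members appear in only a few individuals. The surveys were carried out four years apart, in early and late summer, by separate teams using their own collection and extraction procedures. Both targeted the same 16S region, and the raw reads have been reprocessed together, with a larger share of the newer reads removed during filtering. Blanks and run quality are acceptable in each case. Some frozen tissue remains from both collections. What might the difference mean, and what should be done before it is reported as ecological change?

I would treat this as a methods difference until shown otherwise, with season the strongest biological explanation. Team, protocol, season and year all changed together, so these surveys alone cannot establish a lasting ecological shift.

Start with the extra read loss, because lower usable depth could explain both the reduced richness and the patchy core genera. Tabulate losses at each step. If they are mostly chloroplast or mitochondrial reads, the newer team probably captured more host material, for example by grinding tissue or even swabbing, which damages algal surface cells. Losses at trimming or merging call for checking primers and truncation settings, while excess chimeras suggest overamplification. After removing organelle reads, rarefy to a common depth and recalculate richness and prevalence using one definition of the core. If the gap closes, depth explains those findings, although not necessarily the shifted family proportions.

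Next, compare protocols for thallus region, rinsing, storage, cell recovery, lysis and PCR conditions. Young tips often carry fewer taxa than older tissue, and bead-beating kits change which families are recovered and can carry over more chloroplast DNA. The most informative test is to re-extract about ten individuals per collection, matched for tissue type, in one randomized batch. Sequence them together with blanks, a mock community and any surviving original extracts. Use qPCR on the missing genera if you need to distinguish low abundance from failed detection.

If chloroplast reads were the problem, try washing the bacteria off for this re-extraction. Shake thawed tissue for two hours at 25°C in sterile PBS with 1% detergent and enzyme biofilm remover, clear debris at 300 × g for 15 minutes, then pellet bacteria from the supernatant at 10,000 × g for 10 minutes. This does not help with every alga, so check chloroplast fractions on spare pieces first.

If the collections converge, laboratory processing was responsible. If they still differ, the difference is in the tissue, but could reflect collection, storage or season as well as year. Late summer warmth and aging fronds can both reshape algal communities, so check temperature records and field notes.

To claim longer-term change, sample in both early and late summer with one protocol, ideally for at least two years. If the original community returns each early summer, seasonality is the likely answer. Without further sampling, report a difference between two surveys, state the confounding, and describe the core genera as less frequently detected.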